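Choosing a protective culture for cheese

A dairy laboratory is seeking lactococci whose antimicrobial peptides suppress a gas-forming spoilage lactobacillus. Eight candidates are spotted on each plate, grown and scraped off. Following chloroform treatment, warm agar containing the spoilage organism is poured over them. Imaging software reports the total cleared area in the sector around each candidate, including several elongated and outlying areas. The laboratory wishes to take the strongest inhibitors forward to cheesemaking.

Confirm candidates on individual plates, and rank their peptides by dilution instead of by cleared area. If a peptide diffuses badly, the liquid overlay may wash it across the surface, leaving trails and remote patches. Sector totals can then inflate one culture's strength or reward an inactive one.

First survey the complete plate, distinguishing clearing over growth sites from trails and isolated patches. Withhold judgment on any culture lying in their path. Retest candidates singly, taking all eight if the origin is doubtful, and run a control without lactococci. Accept inhibition that repeats, however untidy its form.

For ranking, make serial dilutions of each peptide preparation and place about 5 µl of each on an indicator overlay that has already set. Compare the lowest concentrations that inhibit, or determine them in broth. Test the solvent too, because even mild acid can suppress growth.

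This displacement is inferred from a few Bacteroides peptides and may not apply to lactococci. Freely diffusing products should give normal halos. Vary the direction of pouring to learn whether your trails move with it.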